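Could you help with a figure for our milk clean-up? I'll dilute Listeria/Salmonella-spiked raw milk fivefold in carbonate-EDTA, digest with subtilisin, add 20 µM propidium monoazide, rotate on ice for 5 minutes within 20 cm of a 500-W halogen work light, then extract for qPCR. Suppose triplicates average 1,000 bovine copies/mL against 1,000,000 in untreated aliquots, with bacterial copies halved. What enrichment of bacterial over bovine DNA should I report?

Report about 500-fold enrichment of bacterial over bovine DNA, as measured by qPCR. Bovine copies fell 1,000-fold and bacterial copies fell twofold, so the bacterial-to-bovine ratio rose by 0.5/0.001 = 500, or about 2.7 log10.

You might wonder whether the fivefold dilution needs a correction. It affects both targets in the same extract equally, so it cancels from this ratio. Any bacterial loss from digestion or lamp heating is also already counted in the halving.

In the figure, show the two components beside the enrichment, expressed per mL of original milk: 99.9% removal of amplifiable bovine DNA and 50% bacterial recovery, with the spread of your triplicates.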